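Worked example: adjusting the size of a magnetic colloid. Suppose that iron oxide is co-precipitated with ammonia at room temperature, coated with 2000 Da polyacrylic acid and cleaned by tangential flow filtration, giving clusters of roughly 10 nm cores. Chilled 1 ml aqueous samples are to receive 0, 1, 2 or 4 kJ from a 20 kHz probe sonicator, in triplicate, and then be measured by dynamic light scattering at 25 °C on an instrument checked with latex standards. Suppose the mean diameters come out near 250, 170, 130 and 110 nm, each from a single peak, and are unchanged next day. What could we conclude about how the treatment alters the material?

We could conclude that sonication breaks the clusters into smaller ones, that the energy delivered controls their size, and that the change lasts at least a day.

The diameter falls by 80 nm over the first kilojoule, 40 nm over the second and only 20 nm over the next two. This fits cavitation separating the large, loosely bound assemblies first and leaving more resistant ones. Even at 110 nm, each cluster still contains many 10 nm cores. Cavitation is very unlikely to fracture crystals that small, so what changes is how they are grouped.

Might heating explain the readings, since warmer water is less viscous and makes particles appear smaller? The samples were chilled during treatment, all were measured at 25 °C, and the sizes were the same next day, so it cannot account for a more than twofold fall. That persistence also fits the charged polyacrylic acid coating keeping the fragments apart. For this preparation, about 2 kJ per millilitre gives 130 nm clusters, and further energy brings diminishing returns.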